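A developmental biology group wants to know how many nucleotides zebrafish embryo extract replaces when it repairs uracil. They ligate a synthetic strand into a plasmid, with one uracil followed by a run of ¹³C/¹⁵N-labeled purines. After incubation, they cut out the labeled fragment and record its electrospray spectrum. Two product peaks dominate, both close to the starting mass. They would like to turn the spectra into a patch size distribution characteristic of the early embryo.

Begin with one repaired molecule. Changing U to T adds 14 Da, and each heavy purine exchanged for an ordinary one removes about 15 Da. If the unrepaired fragment has mass M₀, the number of purines replaced is n = (M₀ + 14 − M)/15. In negative-ion mode, M = charge × (m/z + 1.008). The patch covers n + 1 positions from the lesion onward, and its frequency is its peak height divided by the sum for all repair products.

Those frequencies depend on the DNA that the proteins first encountered. Ligation produces relaxed circles. In Xenopus egg extract, relaxed DNA yields hardly any patches beyond two nucleotides, whereas negative supercoiling can make them the majority. Correct arithmetic can thus give a false limit for the enzymes. Topology must be varied, which leads to these steps.

1. Remove unsealed DNA with exonuclease and divide the preparation. Incubate one portion with gyrase and ATP for about three hours at 37°C, and mock-treat the other.
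2. Phenol-extract and precipitate both. Verify supercoiling on an intercalator-free or chloroquine gel, since ethidium separates the closed forms poorly.
3. Run both together, starting near 150 nM plasmid and 1.5 µg/µl protein. Do not pre-incise the lesion, which favors single-nucleotide patches.
4. Establish complete repair by a time course, allowing about an hour, and repeat at another extract concentration.
5. Calculate each distribution as above. Loss of every label gives only a minimum length.

The formula also counts only labeled positions, so prepare separate substrates labeled on the 5′ side to detect upstream excision. Vary the downstream sequence too, because lower GC content can lengthen patches.

Report topology, sequence and extract concentration with every distribution. The supporting evidence is limited, and human extract appears much less sensitive to topology, so only the paired assay will show how zebrafish behaves.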